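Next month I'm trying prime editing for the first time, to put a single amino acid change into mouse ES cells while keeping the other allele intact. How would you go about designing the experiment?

I'd use PEmax with an epegRNA and no ordinary second nick, since that risks indels on the allele you want intact. Design three or four pegRNAs nicking within about ten bases upstream of the codon, with 11 to 13 base primer binding sites and templates extending about ten bases past the edit.

Transfect with a GFP or puromycin marker, enrich, and sequence the pools around day four. Roughly 10 to 30% editing is ideal for heterozygotes. If it's much lower, add transient MLH1dn or a PE3b nick, which targets the edited sequence. Search for PE3b guides at both NGG and NAG PAMs. NAG is weaker but can suffice, so check that the guide beats the epegRNA alone.

Pick about 48 colonies and look for equal edited and wild-type reads, subcloning your favourites because mixed colonies can mimic heterozygotes. Keep two or three with normal karyotypes, plus unedited siblings as controls. Before ordering, sequence your line's locus, as strain variants can spoil guides.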